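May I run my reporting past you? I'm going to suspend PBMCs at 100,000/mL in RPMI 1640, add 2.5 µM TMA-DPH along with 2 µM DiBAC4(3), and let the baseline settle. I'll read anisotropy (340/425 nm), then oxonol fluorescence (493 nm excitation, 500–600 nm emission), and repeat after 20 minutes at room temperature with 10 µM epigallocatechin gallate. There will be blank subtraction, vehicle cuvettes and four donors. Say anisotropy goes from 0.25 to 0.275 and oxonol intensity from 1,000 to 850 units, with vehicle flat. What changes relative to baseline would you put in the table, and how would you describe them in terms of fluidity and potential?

My first question is what the dyes do to each other. Oxonol emits essentially nothing at 425 nm, and 493 nm light doesn't excite TMA-DPH, so bleed-through should be small. Energy transfer from TMA-DPH to oxonol is possible, but it is already present at baseline. If oxonol then leaves the cells, reduced transfer would lengthen the TMA-DPH lifetime and lower anisotropy, which is opposite to your result.

Next I consider whether epigallocatechin gallate acts optically. It absorbs mainly near 275 nm, weakly at 340 nm and negligibly in the visible, making it a poor energy acceptor for either dye. It does oxidise in RPMI, but a 15% loss through filtering needs an added absorbance of roughly 0.07 along the light path, which is unlikely from 10 µM in 20 minutes. Since free oxonol contributes to the signal, a cell-free cuvette with dye and compound is a sensible check for direct interaction.

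Finally, RPMI loses CO2 on the bench, shifting its pH and any phenol red absorbance, and oxonol can stick to cuvettes. The vehicle cuvettes share those sources of drift and stay flat.

I would tabulate anisotropy as +0.025, or +10% (110% of baseline), and oxonol fluorescence as −150 units, or −15% (85% of baseline), calculated within each donor. I'd describe the first as reduced fluidity, meaning greater lipid order near the plasma membrane surface, and the second as consistent with hyperpolarisation, because a more negative interior takes up less of the anionic dye. Keep the percentages attached to the measured signals, since they don't translate into 10% less fluidity or a 15% change in millivolts.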